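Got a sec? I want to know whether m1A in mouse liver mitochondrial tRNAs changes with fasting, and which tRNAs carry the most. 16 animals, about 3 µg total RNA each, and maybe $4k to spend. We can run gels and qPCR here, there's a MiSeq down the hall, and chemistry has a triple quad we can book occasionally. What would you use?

I'd use mim-tRNAseq on the MiSeq. It reads m1A as reverse transcription errors in each tRNA, whereas the triple quad would mostly measure cytosolic tRNA.

1. Deacylate and gel-purify tRNA from 2 µg per animal, cutting at about 50 to 100 nt to keep the short mitochondrial species.
2. Make barcoded libraries with Induro RT, processing fed and fasted samples together. Include two AlkB-treated controls.
3. Pool everything on one 150-cycle v3 run, giving roughly a million reads each.
4. Compare mismatches and stops at positions 9 and 58, aiming for 500 reads per site per animal.

That should just fit $4k. Pilot two samples first, and buy outsourced sequencing instead if mitochondrial coverage is thin. Fasting comparisons at each site will be semi-quantitative, but don't rank tRNAs by signal, because the enzyme may miss more m1A at some sites, even with similar flanking bases. Ranking needs LC-MS on individually purified tRNAs, and much more RNA.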